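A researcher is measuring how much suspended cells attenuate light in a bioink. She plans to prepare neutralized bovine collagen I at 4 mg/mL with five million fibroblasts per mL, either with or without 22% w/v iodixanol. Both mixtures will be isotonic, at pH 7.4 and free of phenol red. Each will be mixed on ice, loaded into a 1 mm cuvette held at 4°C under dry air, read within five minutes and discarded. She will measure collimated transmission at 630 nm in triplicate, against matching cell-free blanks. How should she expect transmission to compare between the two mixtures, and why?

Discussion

Fibroblasts absorb very little at 630 nm, so they reduce collimated transmission mainly by scattering, which depends on their refractive index relative to the surrounding liquid. Cytoplasm lies at about 1.36 to 1.38, whereas dilute collagen in saline is near 1.335. Iodixanol adds roughly 0.0016 per percent w/v, so 22% brings the liquid to about 1.37. This falls within the cellular range, with no meaningful overshoot.

Next, check whether the difference is measurable. Taking a cell diameter of 15 µm, five million cells per mL over 1 mm present a total projected area about 0.9 times the beam area. Unmatched cells have an extinction efficiency of roughly two to three, giving transmission of order 10%. Reducing the effective mismatch to 0.01 or less lowers that efficiency to about one or below, giving 40% or more. The exact values depend on cell size and how much forward-scattered light the detector accepts, but both should be readable.

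Then consider whether the collagen could upset the comparison. Neutralized collagen becomes turbid as it forms fibrils, and an additive could alter that assembly. However, mixing on ice and reading within five minutes at 4°C leaves little opportunity for fibrils to develop. The matching blanks remove the remaining background, and dry air prevents the cold windows from fogging.

Finally, consider whether the cells themselves change. Both mixtures are isotonic, so osmotic shrinkage should not raise the cellular index, and iodixanol stays outside intact cells over this interval. The denser liquid may make cells float instead of sink, but movement through cold, viscous collagen in five minutes is too small to change the number in the beam.

She should therefore expect, with little doubt, substantially higher blank-corrected transmission with iodixanol, because matching the liquid to the cytoplasm suppresses scattering at the cell boundaries. Transmission will still fall short of the cell-free blank, since membranes, nucleoli and lipid droplets have different indices that no single medium can match.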